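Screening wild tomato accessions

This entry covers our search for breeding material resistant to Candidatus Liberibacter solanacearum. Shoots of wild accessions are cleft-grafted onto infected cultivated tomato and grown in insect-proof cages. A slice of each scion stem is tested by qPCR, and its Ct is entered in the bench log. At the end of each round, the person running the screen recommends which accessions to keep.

Never drop an accession on stem Ct alone. An infected stock can feed bacteria into the scion's phloem, and qPCR also detects dead cells. In citrus with a related bacterium, even shoot tips occasionally read like susceptible controls while leaves stay negative and the wood transmits nothing. That evidence is narrow, so use controls to check the cutoffs and set waiting times for tomato.

1. Include susceptible tomato scions in every step. Negative results mean something only once these turn positive.
2. Confirm infection in each stock, because an unchallenged scion looks resistant. Start with Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. Stricter limits can exclude valid challenges.
3. Test midribs and young leaves repeatedly, keeping them separate from stem tissue, which could make a pooled sample positive. Log stem-positive plants as unresolved meanwhile.
4. Graft two 3–5 cm apical pieces onto healthy susceptible tomato, saving part of each for qPCR. Tip-prune established recipients and test their leaves at least twice. This shows whether the stem contains anything infectious.
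5. Where practical, also test leaves of rooted cuttings, susceptible shoots grafted on top, or clean psyllids caged on young growth, for independent evidence. Propagate early, since a collapsing stock can kill a resistant scion. Collapse alone is no reason for rejection.
6. Finish by cutting the scion to about 5 cm above the union, leaving a bud, and testing new leaves after about 30 days. Regrowth draws bacteria upward, making this a demanding test that needs no extra cages.
7. Reject accessions with reproducible leaf infection or transmission comparable to controls. Keep those with negative leaves, regrowth, and recipients. Record failed grafts and cuttings as missing, since they tested nothing.
8. Label retained stem-positive accessions "apparently resistant, with bacterial DNA in stems" and keep watching them. Confidence is higher when tips are negative too, but this screen neither excludes slight infection nor establishes field resistance.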